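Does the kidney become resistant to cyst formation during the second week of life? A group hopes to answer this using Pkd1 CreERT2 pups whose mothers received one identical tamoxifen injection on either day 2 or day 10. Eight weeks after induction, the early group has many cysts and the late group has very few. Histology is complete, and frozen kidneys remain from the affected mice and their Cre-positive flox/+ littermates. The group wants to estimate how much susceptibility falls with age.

Measure Pkd1 deletion for both induction days, with an assay able to quantify 1% or less, before estimating susceptibility.

The reason follows from how cysts appear. As a first approximation, cyst number is proportional to the number of cells that lose Pkd1 multiplied by the chance that such a cell forms a cyst. Comparing cyst counts isolates that chance only if gene loss is comparable. With delivery through milk, measured deletion can fall tenfold or more between these ages, far beyond what pup growth predicts. That alone could leave the late kidneys nearly clear.

1. Extract DNA from flox/+ littermates in several litters per age, because litter can dominate variation in disease. A Rosa26 reporter cannot substitute for the target locus.

2. Run duplex droplet PCR inside and outside the floxed segment, using 100 ng per 25 µL. Deleting a fraction f of floxed alleles leaves 2 − f inside copies per two outside copies. With R as that ratio and R0 its wild-type value, R/R0 = 1 − f/2, so percent deletion is 200 × (1 − R/R0).

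3. Estimate noise from undeleted controls. A ratio scatter of 0.02 equals four percentage points of deletion. Report values within the noise as upper bounds that assume no excised DNA survives as circles, since circles count as undeleted.

4. Confirm both ages with a recombined-junction assay calibrated on known mixtures of deleted and undeleted DNA. At 1%, expect about 170 junctions per 100 ng. Merge wells to reach 100 positives, giving about 10% counting error, and include day 2 and uninduced controls.

5. Attribute the difference to developmental stage only if deletion is comparable. Otherwise, pilot lower day 2 doses to match the late deletion and compare those animals.

The decline's cause is unknown and its exact size is poorly established, so use the values from this colony.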